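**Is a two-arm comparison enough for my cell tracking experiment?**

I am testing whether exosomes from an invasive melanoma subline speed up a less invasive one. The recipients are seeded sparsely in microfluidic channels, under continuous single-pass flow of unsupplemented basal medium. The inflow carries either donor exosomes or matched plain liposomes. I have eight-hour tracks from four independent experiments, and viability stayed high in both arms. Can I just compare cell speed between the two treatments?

**Best answer**

Tracks like these record how cells respond to everything around them: what you add, what the medium supplies and what they secrete themselves. In a static culture with rich medium, the recipients' own exosomes build up alongside strong growth factors. The response may then be saturated, making active donor exosomes look inert. That is when you would lower secretion with GW4869 and see whether donor exosomes restore movement.

Your sparse cells, however, sit in a single-pass stream of basal medium. It brings no growth factors and carries released vesicles away, so that background does not accumulate. Your two arms suit the question.

Go ahead with the ordinary comparison. Calculate each cell's speed as path length divided by time tracked, using the same frame interval throughout. Average within each arm of each experiment, then subtract the liposome mean from the exosome mean. Report the average of those four differences with its confidence interval, using a paired t-test if you want a test. Treat experiments as the replicates, and state the conclusion for the dose and eight-hour window you used.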